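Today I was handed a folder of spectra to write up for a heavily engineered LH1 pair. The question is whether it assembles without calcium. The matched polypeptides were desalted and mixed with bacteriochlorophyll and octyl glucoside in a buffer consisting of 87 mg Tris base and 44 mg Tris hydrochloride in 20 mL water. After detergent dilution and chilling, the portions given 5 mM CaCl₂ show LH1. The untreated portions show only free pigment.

Most people would begin by comparing the paired spectra directly, and I need only check the buffer before doing likewise. That reading misleads when salt suppresses an already weak construct, which can happen at an ionic strength of only about 0.06 M, even while wild type assembles happily.

This recipe contains about 14 mM Tris hydrochloride, and the uncharged base contributes nothing. With I = ½Σcz², I get ½(0.014 + 0.014), or 0.014 M. No salt or chelator was added, and the polypeptides were desalted. The calcium-free samples therefore already had the low-salt conditions I would have chosen, and I have no reason to redo them in another buffer.

I'll proceed with the ordinary analysis, measuring B820 and LH1 against free pigment and listing peak positions separately. My summary will say that LH1 formed with 5 mM CaCl₂ and that no calcium-free assembly was detected in this Tris buffer at an ionic strength of about 0.014 M. I won't give a fold change, because there is no measurable calcium-free yield to divide by.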